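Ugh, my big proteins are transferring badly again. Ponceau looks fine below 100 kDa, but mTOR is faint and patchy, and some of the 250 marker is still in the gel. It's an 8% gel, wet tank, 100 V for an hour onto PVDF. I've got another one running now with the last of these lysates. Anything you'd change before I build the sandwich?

Yes, I'd cut the methanol, add a little SDS and transfer overnight. With the 250 marker left in the gel, mTOR at about 289 kDa is almost certainly not getting out in an hour. The patchiness suggests uneven contact or heating as well.

1. Make fresh buffer now and get it chilling. Use 25 mM Tris, 192 mM glycine, 10% methanol and 0.05% SDS. Less methanol keeps the gel from tightening, and SDS helps large proteins leave it.

2. Let the gel run until the 250 marker is well into the resolving gel, provided you keep any small targets you need. Trim the stacker carefully, since mTOR will be near the top.

3. Wet the PVDF in methanol for 30 seconds, then soak it in transfer buffer for at least five minutes. Use 0.45 µm if you have it. Give the gel only five to ten minutes in buffer so it retains some SDS.

4. Assemble everything wet and roll out each layer, with the membrane on the positive side. The cassette should close snugly. If the sponges have flattened, replace them or add filter paper, as a loose sandwich is a common cause of patches.

5. Run at 30 V for about 16 hours in the cold room with a stir bar. If you need it today, use 100 V for two hours with an ice pack inside and the tank in ice, swapping the pack halfway.

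Since this is the last of the lysate, put a second membrane behind the first, ideally 0.2 µm, to catch smaller proteins that pass through. Before blocking, check the Ponceau and look for leftover 250 marker in the gel. If plenty remains, transfer that gel again onto fresh PVDF before you Coomassie stain it, because staining fixes the protein in place.

If the transfer is even but mTOR is still faint, incubate the primary overnight at 4°C and use a more sensitive ECL substrate. For future runs, a 6% gel or 3 to 8% Tris-acetate gel will make this easier.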